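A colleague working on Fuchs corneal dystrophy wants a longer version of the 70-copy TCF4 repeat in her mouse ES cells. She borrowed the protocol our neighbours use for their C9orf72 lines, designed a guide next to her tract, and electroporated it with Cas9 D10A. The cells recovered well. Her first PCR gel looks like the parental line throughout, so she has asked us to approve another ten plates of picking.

Change the enzyme before picking more. Nick-induced expansion at C9orf72 does not reliably transfer to triplet repeats, whereas an adjacent double-strand break can lengthen TCF4 and FXN tracts. She should electroporate wild-type Cas9 ribonucleoprotein with one guide cutting unique sequence about 15 bp from the repeat, then screen 200–300 colonies beside parental DNA. She can expect expansions in several percent and should verify them, including their flanks, with long reads. Support for this is limited and other labs' experience is mixed, so she should check it by running a small nickase arm alongside.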